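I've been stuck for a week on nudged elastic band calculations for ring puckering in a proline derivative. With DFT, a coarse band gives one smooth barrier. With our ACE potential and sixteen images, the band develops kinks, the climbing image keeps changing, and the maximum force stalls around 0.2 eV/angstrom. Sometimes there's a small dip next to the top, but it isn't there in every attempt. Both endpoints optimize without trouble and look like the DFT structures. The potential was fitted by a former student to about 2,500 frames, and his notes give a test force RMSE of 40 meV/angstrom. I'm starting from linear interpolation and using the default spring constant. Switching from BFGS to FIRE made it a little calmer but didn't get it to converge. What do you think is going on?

My best bet is that the potential is rough or poorly trained near the barrier, and sixteen images are resolving bumps in it. Puckering barriers are often only around 0.1 eV, so a 40 meV/Å force error can matter, and that test set may contain hardly any near-planar rings. The band setup could also be responsible, especially as the dip comes and goes.

To separate the two, run DFT single points with forces on your sixteen ACE images, using the training settings. Also run ACE from the converged DFT band, with the same number of images.

- If ACE shows a dip or large force errors near the top where DFT doesn't, the fit is at fault. Add 100 to 200 frames from the failed bands, the DFT path and small displacements of about 0.03 to 0.05 Å around them. Refit with the original data, a smoothness prior and extra weight on these energies.
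- If the two methods agree on the kinked images and the restarted band converges, the setup is at fault. Align the endpoints, check that equivalent hydrogens aren't swapped and that substituents have matching rotamers, and start from IDPP or the DFT path. Use seven to nine images, the improved tangent, and removal of overall rotation and translation. Try springs near 1 eV/Å², relax with FIRE to about 0.1 eV/Å, and only then turn on climbing.
- If DFT shows the dip too, relax that image with DFT. Your coarse band may have skipped a shallow intermediate, in which case you should run two bands.

If the ACE code is homemade, compare its forces with finite differences at a stalled image too, since a cutoff discontinuity can defeat any optimizer.

If you only need the barrier, stop fighting the band. Refine the top DFT image with Sella or the dimer method and confirm that it has one imaginary frequency, corresponding to the pucker.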